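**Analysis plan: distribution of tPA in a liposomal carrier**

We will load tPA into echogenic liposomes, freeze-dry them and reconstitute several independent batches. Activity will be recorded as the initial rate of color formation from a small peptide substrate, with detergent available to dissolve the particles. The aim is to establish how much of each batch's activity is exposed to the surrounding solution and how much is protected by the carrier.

Protection will be defined by resistance to the inhibitor PAI-1. Shielded tPA in these liposomes can still cleave small substrates, so subtracting intact from lysed activity could assign it to the outside.

Each batch and a matched free tPA solution will be read under four conditions: buffer (A), a twofold molar excess of PAI-1 (B), 0.5% Triton X-100 (C), and Triton followed by PAI-1 (D). Each treatment will last five minutes at room temperature, before dilution and assay.

Activity present in B but largely absent from D will be counted as shielded enzyme. If D remains high or free tPA resists PAI-1, we will repair the lysis or inhibition step before analyzing anything.

Laboratories differ in how much activity they gain on lysis, so we will check every batch, first dividing its C by the C/A ratio of free tPA. Where this corrected C clearly exceeds A, we will first try 100 × [1 − (A − B)/corrected C], identifying it as unvalidated. For all other batches, we will report 100 × B/A as the shielded percentage, alongside the background, 100 × D/C.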